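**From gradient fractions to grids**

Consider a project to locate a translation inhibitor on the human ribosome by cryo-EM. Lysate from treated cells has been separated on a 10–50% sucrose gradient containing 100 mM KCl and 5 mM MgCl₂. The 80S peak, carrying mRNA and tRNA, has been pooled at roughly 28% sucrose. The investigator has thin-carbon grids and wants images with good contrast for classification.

Before choosing a buffer exchange, identify the particle. Isolated subunits can aggregate or lose peripheral rRNA order when sucrose is withdrawn, which is why free 60S is better concentrated in about 12% and frozen in about 1.2%. This pool contains assembled 80S ribosomes, which reportedly need no such protection. The customary removal of sucrose is appropriate and will improve contrast.

1. Prepare cold buffer containing 20 mM HEPES pH 7.5, 100 mM KCl, 5 mM MgCl₂ and 1 mM DTT. Keeping the gradient's salt and magnesium levels helps the ribosomes stay associated. Include the inhibitor so that it does not wash out of its site.
2. Dilute the pool tenfold in this buffer and return it to its starting volume by ultrafiltration at 4 °C. Three such rounds reduce 28% sucrose to about 0.03%. Mix gently between spins, and never let the membrane dry. Gel filtration is also suitable.
3. Concentrate the sample, clear it with a brief spin, and measure its absorbance at 260 nm. One absorbance unit corresponds to roughly 20 nM 80S in a 1 cm path.
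4. Adjust to 100–200 nM as a first trial for continuous carbon.
5. Place 4 µL on a glow-discharged grid in a humid chamber at 4 °C. Allow about 40 seconds for adsorption, then blot and plunge into liquid ethane.
6. Screen for thin ice and evenly spread, intact ribosomes. Correct the coverage by changing concentration or adsorption time, and collect data from the best grid.

During processing, sort the ribosomes by functional state and inspect each class for the inhibitor. Expect the L1 stalk and long expansion segments to be less distinct than the core, because they move. In this sample, that observation alone gives no reason to change the preparation.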